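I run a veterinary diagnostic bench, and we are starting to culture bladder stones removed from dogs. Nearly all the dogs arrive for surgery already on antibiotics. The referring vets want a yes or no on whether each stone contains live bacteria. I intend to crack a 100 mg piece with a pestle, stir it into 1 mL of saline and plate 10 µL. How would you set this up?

I would bead-beat the piece in its saline, using metal beads and a reinforced tube, once for 15 seconds at about 8,000 rpm. Your plate needs around 100 released, viable cells per mL to show one colony. Treated stones may hold few survivors, so leaving them inside chips can turn a yes into a no. Brief beating appears to liberate more than it kills. The evidence is slim and comes from human kidney stones, so initially process equal-weight pieces both ways and see whether the disagreements favor beating.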